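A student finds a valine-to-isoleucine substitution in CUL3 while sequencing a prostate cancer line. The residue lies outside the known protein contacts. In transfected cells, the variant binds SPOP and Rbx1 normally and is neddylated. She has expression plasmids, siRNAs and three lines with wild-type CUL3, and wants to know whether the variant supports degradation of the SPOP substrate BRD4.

**1. Do her results establish normal activity?**

No. They show that the ligase assembles, but none shows that it captures BRD4. A conservative scaffold change can pass all three checks and still eliminate detectable activity, apparently by weakening adaptor–substrate binding. Support for this is limited, so she should assume neither outcome.

**2. What should she measure in transfected cells?**

She should measure normalized BRD4 abundance, S, at matched, nonsaturating expression and calculate (S_vector − S_variant)/(S_vector − S_wild-type). Provided wild type clearly lowers BRD4, one means full activity and zero means none. She should then immunoprecipitate SPOP in all three conditions and compare BRD4 recovered per SPOP. Brief proteasome inhibition beforehand keeps unequal BRD4 inputs from hiding weak binding.

**3. How can she test the original line?**

She should knock down CUL3 and SPOP individually in all four lines and verify depletion. BRD4 should rise wherever the ligase works. A flat response confined to the variant line suggests prior loss of function. Rescue with wild-type CUL3 would help tie that loss to the substitution.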